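Count every PCR peak from Arctic seawater as a species of the diatom Pseudo-nitzschia, and you may count one too many. The supposedly genus-specific primers also match a cold-water diatom from another genus, whose product is a plausible size.

Likewise, release of the protein Cdc14 normally announces chromosome separation in yeast meiosis. In mutants lacking the checkpoint protein Mad2, it often comes beforehand, for unknown reasons, so separation is called too early. Both signals mislead outside the conditions that earned them trust.

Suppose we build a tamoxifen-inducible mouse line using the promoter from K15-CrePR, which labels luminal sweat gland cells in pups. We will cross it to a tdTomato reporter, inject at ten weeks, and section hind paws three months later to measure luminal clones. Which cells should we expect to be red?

We too are exporting a marker, and in new surroundings a marker can catch things nobody tested it against. Our promoter corresponds to the primers, and adulthood to the Arctic water or the mutant. The unwanted catch could be the gland's outer, myoepithelial layer. Suspect red cells there, which would masquerade as luminal offspring.

With K15-CrePR, selectivity appears to fade with age: induction on postnatal days 5–9 can mark luminal cells alone, while even two days in adults can mark both layers. Laboratories' results are mixed, and our line is untested. A stray peak can be subtracted, but a red cell won't reveal its parentage. So pilot both ages, staining soon afterwards for luminal K8 and myoepithelial actin. If early induction proves clean, label pups and let them grow up.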